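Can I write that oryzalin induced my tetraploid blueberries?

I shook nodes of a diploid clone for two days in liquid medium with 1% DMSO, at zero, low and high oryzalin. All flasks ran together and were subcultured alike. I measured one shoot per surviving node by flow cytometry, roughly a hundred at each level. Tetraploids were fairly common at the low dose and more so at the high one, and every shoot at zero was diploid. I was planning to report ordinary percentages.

Yes, you can write that, and ordinary percentages are fine.

The time to hesitate is when a shaken liquid treatment gives only a few percent tetraploids and nobody has checked the ploidy of explants handled the same way without the drug. Shaking with solvent can sometimes produce polyploids unaided, and those then get credited to the antimitotic.

Your zero level settles this. It shared the clone, DMSO, shaking and subcultures, it went through the cytometer, and it contained no polyploids. With none among n shoots, the 95% upper limit is about 3/n, or around 3% for you. Background that low cannot explain tetraploids that are fairly common and increase with dose.

Report tetraploids per starting node and per survivor at each concentration, with confidence intervals. Your control yield is zero, so the estimated drug effect equals the yield you observed. List deaths, mixoploids and any octoploids separately, and use Fisher's exact test against the zero level if you want a formal comparison. You do not need another experiment.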